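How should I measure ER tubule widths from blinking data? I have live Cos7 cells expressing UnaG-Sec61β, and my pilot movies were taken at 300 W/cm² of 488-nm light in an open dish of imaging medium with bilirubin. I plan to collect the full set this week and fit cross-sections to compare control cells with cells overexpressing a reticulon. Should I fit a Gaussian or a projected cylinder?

Use a projected cylinder blurred by your localization error, but change the medium first. In air, UnaG switches off about five times faster than with an oxygen scavenger. You get fewer photons per event, and the extra blur can hide a width difference. Your light dose can also freeze unprotected cells.

Although switching depends on bilirubin photo-oxidation, blinking continues with a scavenger. Prepare phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and 2% w/v glucose. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. Use a generous volume, keep illumination within 15 minutes, and restore growth medium afterwards. Cos7 cells can survive over three hours after this treatment.

Confirm that photon counts rise, and estimate precision separately for each group. Fit short time windows, since moving tubules look wider. Survival evidence is limited to one line under epi-illumination and does not establish normal physiology, so follow intracellular movement, shape and viability in illuminated and unilluminated cells for several hours.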